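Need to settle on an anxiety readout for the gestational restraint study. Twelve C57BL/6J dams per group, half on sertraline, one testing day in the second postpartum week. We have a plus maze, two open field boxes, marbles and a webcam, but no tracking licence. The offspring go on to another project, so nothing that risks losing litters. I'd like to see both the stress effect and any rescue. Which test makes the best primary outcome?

I'd use the elevated plus maze, with percentage of time in the open arms as the primary outcome. It takes five minutes, is easily scored from webcam video and poses little risk to litters. Marble burying is harder to interpret because SSRIs reduce it even in unstressed mice, which could pass for rescue. If you add it as a secondary test, keep the pups warm in another room, since C57BL/6J dams with their litter bury almost nothing, leaving little room to see a decrease.

Test every dam on the same postpartum day, say day 8, after an hour of room acclimation. Aim for about 20 to 30 lux on the open arms, and pilot with spare females, ideally lactating, since controls need enough open arm time for stress to reduce it. Test before that day's dose if sertraline is given daily. Leave pups in the home nest and keep separation brief and equal, because recent pup contact lowers maternal anxiety. Score coded videos in BORIS or track them in ezTrack, both free.

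After an hour back with the litter, run ten minutes of open field to check locomotion. This would be the better primary if pilot mice barely leave the closed arms.

Your main limitation is numbers. If splitting twelve leaves six per treatment combination, you can only detect very large effects, around 1.8 standard deviations. Aim for twelve or more per combination, allowing for failed pregnancies. Otherwise, prespecify stress versus control in untreated dams as the main comparison and treat rescue as exploratory.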